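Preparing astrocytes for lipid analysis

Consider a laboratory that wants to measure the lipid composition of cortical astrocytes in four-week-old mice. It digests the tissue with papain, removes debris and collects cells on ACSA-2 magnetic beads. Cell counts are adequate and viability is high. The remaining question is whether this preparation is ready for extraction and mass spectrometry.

Such a preparation may be only about 60% astrocytes. Roughly a third can be O4-positive oligodendroglia, which survive debris removal, probably bind the same beads and contribute their own lipids. Remove them before ACSA-2 labelling. Block Fc receptors, incubate with anti-O4 beads for 15 minutes at 2–8°C, wash, and pass the cells through a magnetic column. Then select astrocytes from the combined flow-through and washes. Expect around 85% astrocytes and 6% O4-positive cells. These estimates rest on limited evidence, so stain a pilot for both markers, with and without depletion.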